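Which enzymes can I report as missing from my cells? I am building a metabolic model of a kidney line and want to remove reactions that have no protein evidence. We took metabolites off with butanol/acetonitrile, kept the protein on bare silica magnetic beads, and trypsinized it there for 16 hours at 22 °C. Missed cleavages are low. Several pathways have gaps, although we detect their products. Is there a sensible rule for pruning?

Hold off on pruning, because your preparation may have created some of those gaps. A room-temperature overnight digest of these bead aggregates can miss a fifth to a quarter of the proteins that a hot, rapid protocol would find. Your low missed-cleavage rate offers no protection, as an enzyme that never leaves the beads contributes nothing to it.

Prepare fresh extracts and suspend beads holding 100 µg of protein in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add 10 µg of heat-stable rapid trypsin and shake for 40 minutes at 60 °C and 1,000 rpm. Collect the liquid, acidify with 50 µL of 2.5% trifluoroacetic acid, and desalt.

The benefit has not been established across cell lines, so run your old procedure alongside, with about four replicates each at equal input. Build the model from whichever gives better identifications, coverage and reproducibility. Even then, treat an undetected enzyme as unconfirmed, especially when its product is present.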